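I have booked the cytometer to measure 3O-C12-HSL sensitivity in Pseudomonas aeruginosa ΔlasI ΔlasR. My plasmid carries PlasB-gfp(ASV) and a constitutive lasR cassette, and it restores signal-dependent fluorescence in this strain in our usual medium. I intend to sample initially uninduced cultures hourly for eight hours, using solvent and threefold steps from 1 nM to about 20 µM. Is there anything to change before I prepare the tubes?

You can keep that design. Deleting chromosomal lasR causes trouble when the replacement cassette supplies no detectable activity, as Plac-lasR sometimes does. Outcomes vary among labs, so each construct needs checking, but yours already restores the response in this very host. There is no reason to change strains.

Your schedule accommodates GFP that takes hours to level off, and your range avoids assuming saturation at 1 µM. Run the series, confirm the plateau, and add doses near the midpoint. Record growth, brightness and fraction ON as usual.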